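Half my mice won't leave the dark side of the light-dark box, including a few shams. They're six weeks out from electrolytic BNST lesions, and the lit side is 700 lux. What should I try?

I'd turn the light down first. At 700 lux, even intact mice of an anxious strain may stay in the dark, and the shams doing it points to the setup. Try 200 to 300 lux, measured at the floor, with diffuse light and no glare. For albinos, start nearer 100. Pilot this on a few spare mice of the same strain, aiming for nearly all to cross and for roughly 25 to 40% of their time to be spent in the light.

The next likeliest cause is stress before the test. Handle them for a couple of minutes daily for five days, move them by tunnel or cupped hand, and give them an hour to settle in the room. Avoid the two days after a cage change, keep tested mice away from waiting cagemates, and let the cleaning solution dry fully.

The third possibility is low activity in general. The quickest way to separate these is to try the spares with both sides dim. If they cross freely, brightness was the problem. If they still hide, work on handling and room noise, and test early in the dark phase. Check your existing videos too, since repeated head pokes and retreats suggest avoidance of the light.

Run for ten minutes to catch late emergers. Starting mice on the lit side also helps, although freezing there can masquerade as low anxiety. Whichever start you choose, keep it the same for everyone.

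Keep the mice that never crossed in your analysis. Report the proportion emerging and treat their latencies as censored at the cutoff. If they are mostly lesioned animals, check lesion placement and locomotion before interpreting that, because BNST subregions have opposing effects on anxiety and electrolytic lesions also cut passing fibers. In that case, also consider seizures, which can follow chronic loss of BNST inhibitory neurons and leave a mouse sitting still, though the risk with electrolytic lesions is uncertain. Look for head nodding, forelimb clonus or falls around transfers, and record video-EEG during a test before calling the difference anxiety.

Since repeat exposure changes behavior in the box, I'd use an elevated zero maze or open field at about 30 to 50 lux for this cohort, and save the revised protocol for naive mice.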